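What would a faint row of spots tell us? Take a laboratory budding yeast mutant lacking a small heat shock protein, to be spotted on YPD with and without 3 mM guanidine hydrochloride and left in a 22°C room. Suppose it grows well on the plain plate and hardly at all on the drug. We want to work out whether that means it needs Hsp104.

Start from what sets the growth of a spot. Write treated growth as U × W × S, where U is the strain's untreated growth, W is the fraction of growth that wild type retains on the drug, and S is any further effect peculiar to the mutant.

Dividing by the plain plate removes U and leaves W × S. Reading that ratio as a mutant defect assumes that W is close to one. At about 22°C this is false: 3 mM guanidine inhibits wild-type laboratory yeast on rich agar and can stop colonies from forming. A faint row is then expected even when S equals one.

Spotting wild type on both plates supplies W, giving:

S = (mutant treated / mutant untreated) ÷ (wild type treated / wild type untreated).

Yet as W approaches zero, both treated rows vanish and no division can recover S. We need conditions that bring W near one, and 30°C does so.

Therefore spot dilutions of both strains on 0 and 3 mM plates and incubate them together at 30°C. Take an S well below one there as grounds to test dependence by deleting HSP104 in the mutant.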